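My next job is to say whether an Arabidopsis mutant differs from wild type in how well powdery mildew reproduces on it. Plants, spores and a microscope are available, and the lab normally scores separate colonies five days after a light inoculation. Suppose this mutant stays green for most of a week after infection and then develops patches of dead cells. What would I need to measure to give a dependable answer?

Late cell death makes me think of edr2-6. That mutant can pass for susceptible on day five of a sparse infection, even though a heavy infection leaves it with only about a fifth of the wild-type conidiophores per area on day seven. The early test probably ends before lesions matter, though slow defenses acting at either dose are another possibility. Using more spores and waiting longer covers both.

I can't assume my mutant behaves likewise, so I'll split one batch of three-week-old plants, with both genotypes in each half, and use the same spores throughout. One half gets about 1 conidium/mm² and a per-colony count on day five. For the other, I'll begin with the edr2-6 conditions of about 100 conidia/mm², confirmed on agar-coated coverslips, and trypan blue staining on day seven. There I'll tally mature conidiophores per mm² across ten or more leaves per genotype, taking five random 0.16 mm² fields each, however dead or empty.

Then I'll divide mutant by wild type for each assay. If the heavy, late ratio is clearly lower, my answer will be that the mutant has resistance our normal scoring overlooks.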